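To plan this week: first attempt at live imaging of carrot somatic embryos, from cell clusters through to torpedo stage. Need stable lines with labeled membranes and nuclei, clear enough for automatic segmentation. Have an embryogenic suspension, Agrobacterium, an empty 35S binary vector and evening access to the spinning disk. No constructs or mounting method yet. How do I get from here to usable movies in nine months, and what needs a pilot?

I'd order a dual reporter this week and work out mounting on untransformed embryos while the lines grow. 35S can be bright in somatic embryos, but may be patchy at the earliest stages you need. Use your backbone for one T-DNA carrying Arabidopsis UBQ10 driving mNeonGreen-LTI6b and parsley ubiquitin driving H2B-mScarlet-I, with different terminators. Build a second with tdTomato-LTI6b and green nuclei, since membranes are the harder channel and red often does better in dense embryos.

In months one and two, clone, confirm that your suspension still makes torpedoes, and run a kill curve, roughly 25 to 200 mg/L for kanamycin. Start a fresh suspension as insurance.

Mounting is the first essential pilot. Wash 2,4-D out of the 40 to 100 µm fraction and embed clusters sparsely in a thin layer of 0.6 to 0.8% low-melting agarose in glass-bottom dishes, under hormone-free medium at 25°C. Compare development with liquid controls. Sparse clusters often stall, so test conditioned medium too. If the gel deforms embryos, use microwells.

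In months three to five, cocultivate for two to three days with 100 µM acetosyringone, then select with timentin present. Screen about 20 independent lines and keep three. This is the second pilot: choose on normal development and signal at every stage, because bright callus can give dim embryos. Some fluorescent proteins fade as cotton embryos form. Carrot may differ, but keep the promoters the same in both constructs so you can spot a poor variant.

In month six, pilot light dose and segmentation together. Start with a 30x silicone or 40x water objective, 0.5 to 1 µm steps and 15 minute intervals, alongside unimaged controls. Run PlantSeg or Cellpose on the very first stacks.

That leaves three months for movies. Development takes two to three weeks, so revisit mapped embryos each evening and negotiate overnight and weekend runs now, as daily gaps break lineage tracking. Expect whole-embryo segmentation through roughly the globular stage and only outer layers afterwards. For torpedo interiors, use fixed embryos with ClearSee and a wall stain.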